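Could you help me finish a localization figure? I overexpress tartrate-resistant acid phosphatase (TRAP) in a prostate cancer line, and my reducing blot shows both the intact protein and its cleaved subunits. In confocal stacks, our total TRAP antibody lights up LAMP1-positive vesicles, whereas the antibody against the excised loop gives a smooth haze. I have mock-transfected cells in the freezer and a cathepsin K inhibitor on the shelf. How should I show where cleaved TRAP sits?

Vesicles go unstained by a loop antibody when the loop has been cut out, but they may also do so when it is folded away or covered. Your blot unfolds the protein, so it would miss that difference.

Thaw the mock cells first. If a reducing blot shows precursor and no cleaved TRAP, they are your deciding control. The inhibitor is no substitute, since cleavage can continue under it.

Stain and image both lines identically, using three or more independent cultures. For each antibody, calculate 100 × standard deviation / mean intensity in summed stacks of each cell's cytoplasm, omitting the nucleus. Also calculate Pearson's correlation with LAMP1 in three dimensions.

Should the mock cells show a similar gap between antibodies, your legend must say that the vesicles could contain cleaved TRAP, masked precursor, or both. Should the gap require cleavage, confirm your assignment by blotting isolated vesicles.

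Masking remains an inference from limited evidence, so test knockout cells and check that both antibodies recognize endogenous and introduced TRAP.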